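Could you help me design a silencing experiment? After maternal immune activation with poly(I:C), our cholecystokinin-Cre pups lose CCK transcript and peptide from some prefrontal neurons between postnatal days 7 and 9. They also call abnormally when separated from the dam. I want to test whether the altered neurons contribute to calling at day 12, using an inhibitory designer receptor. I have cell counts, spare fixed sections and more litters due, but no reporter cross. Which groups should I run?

The usual design treats a Cre-dependent receptor as reaching only CCK-positive cells and dismisses other labeling as leak. That could make you abandon a workable experiment or credit its result to the wrong neurons. Cells that recently lost CCK may still hold enough Cre to switch on the receptor.

1. Establish whom you can silence first. Stain day 9 sections from both groups for Cre with CCK peptide, and separately with Cck transcript. The CCK-positive fraction of Cre cells in controls gives your driver specificity.

2. For each pup, divide Cre-positive, CCK-negative cells by all Cre-positive cells. An increase after poly(I:C), with total Cre counts unchanged, indicates access to the altered neurons. Check neighboring ages too, since retention is thinly documented and its duration is unknown. If Cre has disappeared, inject earlier.

3. Within that window, inject a herpes simplex vector carrying the tagged, Cre-dependent receptor. Allow about three days. AAV would probably still be far from its peak on day 12.

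4. In both prenatal groups, compare receptor and fluorophore-only vectors, each with ligand or vehicle, across several litters. Add Cre-negative pups to measure leak.

5. After recording calls, count all tagged cells, then classify them by CCK, GABA and VGLUT1. This stain cannot show whether a given cell lost CCK before or after injection. Assess death with apoptosis staining and total neuron counts.

6. Estimate coverage. Subtract the control number of tagged, CCK-negative cells from the treated number, and divide by labeling efficiency, the fraction of Cre-positive cells tagged in that region. Compare this with the fall in CCK-positive cells there. A shortfall suggests missed cells and weakens a negative behavioral result.

You will silence CCK-positive and altered neurons together. A change in calling therefore implicates that combined population, and assigning it to the altered cells alone will require more selective targeting.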